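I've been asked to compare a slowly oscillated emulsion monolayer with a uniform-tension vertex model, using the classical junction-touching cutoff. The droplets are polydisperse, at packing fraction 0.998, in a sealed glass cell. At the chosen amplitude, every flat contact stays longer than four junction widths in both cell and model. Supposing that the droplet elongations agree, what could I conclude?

Evaporation could shift the packing, but the cell is sealed.

I am borrowing an ideal threshold for a local event, and real parts can give way before such thresholds, even when driven slowly. In dense emulsions, contacts can collapse at about one junction width, leaving the classical model to yield too late. Could my agreement be hiding that error?

Whatever its unknown mechanism, that collapse needs a contact that has become short. Mine never get below four widths, so none reaches either the early collapse or the classical cutoff. The exchange rule is never called on.

I'll keep the standard cutoff and run the comparison as planned. Agreement would support uniform tension as an adequate description of the reversible shape changes at this packing and amplitude, and that is what I would report.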